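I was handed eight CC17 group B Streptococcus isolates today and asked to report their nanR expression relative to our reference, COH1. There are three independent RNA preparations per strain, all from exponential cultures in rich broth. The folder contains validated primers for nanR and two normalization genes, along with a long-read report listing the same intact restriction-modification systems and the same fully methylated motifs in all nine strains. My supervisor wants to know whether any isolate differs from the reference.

Is the calibrator a fair baseline? It can mislead when it differs from the isolates in its active restriction-modification systems. BM110 is the case I remember. It lacks SagCOH1II, which about 91% of CC17 isolates have and which both hinders transformation and lifts nanR transcription through methylation. That makes BM110 easy to manipulate but as low in nanR as a deletion mutant, so ordinary relatives look elevated beside it.

Here, the report shows matching systems and matching methylation in the reference and every isolate. That source of bias is absent, and I can use COH1 with the ordinary calculation.

1. I will treat the RNA with DNase and reverse transcribe equal amounts, keeping controls without reverse transcriptase.
2. I will run a short cDNA dilution series to choose an input within the linear range and confirm that efficiencies are close to 100%.
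3. I will put COH1 and no-template controls on each plate, and run all three genes in technical duplicate.
4. After averaging the duplicates, I will calculate ΔCq for each preparation as the nanR Cq minus the mean Cq of the two normalization genes.
5. I will subtract the mean COH1 ΔCq to obtain ΔΔCq, then report relative expression as 2^(−ΔΔCq).
6. I will compare each isolate with COH1 on the ΔCq scale, using the independent preparations as replicates and Dunnett's test to allow for the eight comparisons. The table will show fold changes with confidence intervals.

My starting expectation is that most ratios will lie near one. If an isolate stands apart, I will check its melt curves and harvest density, then repeat it from a fresh culture. A difference that holds up goes into the report as a real difference from COH1. I can start the reverse transcription this afternoon.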